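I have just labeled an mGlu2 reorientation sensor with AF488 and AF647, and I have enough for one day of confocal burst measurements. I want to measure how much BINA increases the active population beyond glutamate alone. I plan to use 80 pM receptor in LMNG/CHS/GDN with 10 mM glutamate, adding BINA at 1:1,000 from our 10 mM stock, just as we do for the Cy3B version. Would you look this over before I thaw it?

What catches my eye is 10 µM BINA under a 488 nm laser. Your Cy3B samples tolerate that dose, but blue excitation brings out fluorescent background that can mask bursts. It would also affect only your BINA sample, distorting the very difference you want.

Make a 1 mM stock and add it at 1:1,000, giving 1 µM. With your 10 mM glutamate, reorientation should remain complete and bursts should stand clear. Give the glutamate-only tube the same solvent.

The size of this background is not well established, so check buffer with and without BINA at working power before thawing anything. Aim well beneath your burst threshold, which is near 6 kHz for a 0.16 ms interphoton limit. Afterward, remove background rate × burst duration from the counts, using each sample's own rate in each channel.

To establish saturation without spending scarce protein, test both doses on the Cy3B version and look for equal active fractions. Use reorientation, since closure barely responds to BINA once glutamate saturates. Report populations and doses for both dye pairs.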